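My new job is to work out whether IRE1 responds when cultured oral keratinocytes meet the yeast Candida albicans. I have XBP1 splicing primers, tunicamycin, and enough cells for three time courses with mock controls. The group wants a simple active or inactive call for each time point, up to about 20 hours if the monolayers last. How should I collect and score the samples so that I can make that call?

A clear rise in splicing would be easy to read as RNase activity. The difficult call is "inactive". Spliced XBP1 needs both cutting and ligation, and IRE1 has other outputs, so a flat result cannot prove that it is off in any cell.

Epithelial cells infected with Salmonella can show IRE1 phosphorylation and signalling to JNK with no change in splicing, although results are mixed across labs. With Candida that is only a possibility, and I will have to test for it myself.

I will therefore collect protein as well as RNA at roughly 1, 4, 8 and 20 hours, each with a mock. The first harvest matters because phosphorylation might be strongest early. Tunicamycin at 2 µg/ml for 6 hours will be the control for both assays. I will divide the phospho-IRE1 blot signal by total IRE1 and give that ratio its own column beside splicing.

If only the ratio climbs, I will use IRE1 knockdown to verify the band and test phospho-JNK. I will enter "no detectable activation" only where both columns are flat and the controls work.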